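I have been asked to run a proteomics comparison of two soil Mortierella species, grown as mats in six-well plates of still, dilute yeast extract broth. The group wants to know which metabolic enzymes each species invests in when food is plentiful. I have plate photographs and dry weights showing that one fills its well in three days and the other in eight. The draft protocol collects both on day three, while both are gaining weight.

I need evidence that food is still plentiful at collection. Weight cannot supply it, because mycelium can keep growing after free amino acids run out. In shallow broth, half may be gone when a mat covers a fifth of the surface. Day three could therefore give me one hungry proteome and one fed one.

I will fix the broth batch and depth, save some uninoculated, and sacrifice pilot wells of each species between 10% and 80% coverage. After filtering and precipitating protein, I will measure free amino acids and divide each value by that of the unused broth. Each species then gets a harvest size that leaves about half or more. The one-fifth guide comes from oomycetes, so my pilot overrules it, and I should check whether another nutrient goes first.

Since inocula vary, I will also assay every experimental well and freeze the mats separately. I will pool only those with 40–70% remaining, an untested window that I am fixing beforehand. Before booking the spectrometer, I will confirm that both species left similar concentrations and record them for the report.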